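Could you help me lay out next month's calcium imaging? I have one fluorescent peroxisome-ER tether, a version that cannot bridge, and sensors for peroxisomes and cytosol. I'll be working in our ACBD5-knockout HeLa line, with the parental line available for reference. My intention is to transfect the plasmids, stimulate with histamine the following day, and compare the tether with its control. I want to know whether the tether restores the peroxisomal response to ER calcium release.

Compare the tether directly with its non-bridging control in the knockout line, just as you intend. That comparison is already a test of rescue.

An increased response can mislead when native ACBD5 is present, because a construct can add to existing contacts without being able to replace them. Those experiments need both control and ACBD5 siRNA before anyone claims replacement. Your cells have no ACBD5 to deplete, so you can use the ordinary layout.

1. Co-transfect knockout cells with the peroxisomal sensor and either construct 24 hours before imaging. Give parental cells the sensor and non-bridging control to show what a normal response looks like.
2. Image the tether against a peroxisome marker with the sensor present, so you can describe where it goes. Select cells over a similar range of construct brightness in each group.
3. Record a baseline, then add 100 µM histamine in calcium-free buffer to release ER calcium. Once that response has passed, add 1 mM calcium to record entry across the plasma membrane.
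4. Report the baseline and each rise separately. Judge rescue on the first rise, since it answers your question and the second can survive loss of ACBD5. Confirm that the first rise is lower in your knockout controls than in parental cells.
5. Repeat with the cytosolic sensor, because tethers can lower the resting level in both compartments.
6. Repeat the experiment with independent transfections. Average the cells within each, and estimate the tether-minus-control difference and its confidence interval from those averages.

You are making no claim about gap width, so you do not need electron microscopy. If the tether reliably lifts the first rise above the knockout control, report that this construct rescues the response, and call the rescue partial if it remains below the parental level.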